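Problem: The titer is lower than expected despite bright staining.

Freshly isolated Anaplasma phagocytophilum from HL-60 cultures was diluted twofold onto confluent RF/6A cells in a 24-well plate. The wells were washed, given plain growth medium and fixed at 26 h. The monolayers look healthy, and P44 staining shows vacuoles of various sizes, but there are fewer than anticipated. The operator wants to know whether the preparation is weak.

A vacuole count measures infectious units only while every primary vacuole still holds its bacteria. In RF/6A cells, exocytosis begins near 18 h, so a 26 h plate contains surviving primaries mixed with small secondary vacuoles. A good preparation may show only about a quarter of its titer.

**Remedy:** Repeat the assay with fresh inoculum, since no fixed multiplier can rescue this plate. At 16 h, add chloramphenicol to 105 µM (34 µg/ml) in all wells to stop the bacterial protein synthesis needed for exocytosis. Leave it on until 24 to 26 h, then fix for 10 min in ice-cold methanol. Count vacuoles positive for DAPI and P44 in four fields per dilution, choosing wells with under 50 per 40× field.

**Confirmation:** Look for full, perinuclear vacuoles and counts that halve at each dilution. Clusters of single-bacterium vacuoles suggest that the drug failed or arrived late. The schedule is based on a single strain, so if clusters persist, test hourly supernatants on fresh cells and treat about two hours before release begins.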